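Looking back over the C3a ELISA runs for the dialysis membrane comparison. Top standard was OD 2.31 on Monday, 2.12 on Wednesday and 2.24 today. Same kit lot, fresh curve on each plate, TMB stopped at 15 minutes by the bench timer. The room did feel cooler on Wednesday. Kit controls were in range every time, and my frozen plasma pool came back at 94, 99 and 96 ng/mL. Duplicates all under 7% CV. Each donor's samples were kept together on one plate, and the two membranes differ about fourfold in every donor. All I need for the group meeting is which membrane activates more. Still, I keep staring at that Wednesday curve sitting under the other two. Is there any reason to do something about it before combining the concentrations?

No, go ahead and combine the concentrations. Wednesday's top standard is only about 8% below Monday's, which is ordinary variation and fits slower TMB development in a cooler room. The standards and samples on that plate shared those conditions, so its own curve already corrects for it. Your pool shows that it did, with 94, 99 and 96 ng/mL agreeing to a CV under 3%.

Each donor's membrane comparison also sits within one plate, so a plate shift would cancel in the ratio, and it could not account for a fourfold difference anyway.

For the meeting, plot each donor's two values joined by a line, ideally on a log axis, and say that one membrane generated about four times as much C3a in every donor.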